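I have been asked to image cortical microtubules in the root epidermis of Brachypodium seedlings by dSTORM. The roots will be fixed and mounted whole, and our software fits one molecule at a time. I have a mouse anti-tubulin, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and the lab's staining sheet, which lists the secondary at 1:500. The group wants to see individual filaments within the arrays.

The sheet works out to 4 µg/mL, which may be a hundred times too much here. The wall prevents useful TIRF, so I must illuminate deeper, exciting out-of-focus dye along with autofluorescence. Crowded dyes will also blink on top of each other. I could get a lovely confocal image and no reconstructed filaments.

My main job is therefore to bring the secondary down. I will fix, digest the walls lightly, quench with 1 mg/mL sodium borohydride for 20 minutes, and leave the primary near 1 µg/mL. Separate roots will get 0.02, 0.04, 0.1 and 0.4 µg/mL secondary for three hours at 37°C, followed by washing and postfixing.

After imaging just below the critical angle, I will keep the condition with the best localization precision, background included, whose filaments remain continuous. Haze will mean I should dilute further, while gaps will suggest too little label or damage.

My guess is 0.04-0.1 µg/mL. That range rests on limited Arabidopsis work and other labs' results are mixed, so my own series must settle it for this grass.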